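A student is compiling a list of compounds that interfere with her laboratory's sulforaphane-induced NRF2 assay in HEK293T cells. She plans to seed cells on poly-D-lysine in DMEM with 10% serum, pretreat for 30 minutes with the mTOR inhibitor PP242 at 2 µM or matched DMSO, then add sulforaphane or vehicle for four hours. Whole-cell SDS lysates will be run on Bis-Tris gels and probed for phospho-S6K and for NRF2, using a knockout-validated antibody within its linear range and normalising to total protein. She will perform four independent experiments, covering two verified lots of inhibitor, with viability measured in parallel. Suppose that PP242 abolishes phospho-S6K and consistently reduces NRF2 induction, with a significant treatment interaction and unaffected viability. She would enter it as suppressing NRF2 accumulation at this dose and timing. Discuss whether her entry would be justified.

NRF2 levels reflect a race between synthesis and destruction, so we should compare those rates. In resting cells its half-life is roughly 15 to 30 minutes. Sulforaphane slows KEAP1-dependent degradation, and NRF2 then builds up through new translation. PP242 inhibits mTOR within tens of minutes and can reduce cap-dependent translation, so the pretreatment is long enough to matter, and four hours is ample for a difference to develop.

That means PP242 could lower NRF2 simply by slowing protein synthesis generally, without touching KEAP1 sensing. At 2 µM it may also inhibit other kinases, and losing phospho-S6K shows that mTORC1 was inhibited without proving that this caused the effect. These possibilities would undermine a claim of pathway specificity. However, she is listing compounds that interfere with her assay, and reduced synthesis is a real way of suppressing accumulation.

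Could normalisation create the result? Bulk protein turns over and accumulates over a day or more, so in four and a half hours the total should shift by roughly ten percent at most. Any such decrease would, if anything, slightly hide the NRF2 loss. Whole-cell SDS lysis recovers both nuclear and cytoplasmic protein, so redistribution cannot easily explain it. The validated antibody and linear range address mistaken bands and saturation, while unchanged viability argues against cell loss.

We might also ask whether PP242 consumes the inducer. Sulforaphane is usually used at several micromolar or more, and PP242 has no thiol to trap it rapidly, so that is improbable. Accumulation might be delayed rather than permanently reduced, but her entry specifies the timing. The vehicle arms and interaction show that the induced increase itself changes, and two verified lots make a contaminant unlikely.

Her entry would be justified, and she should record it as planned. I am confident that the risk of it misleading is low, because it states only what was measured, at the dose and time she tested.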